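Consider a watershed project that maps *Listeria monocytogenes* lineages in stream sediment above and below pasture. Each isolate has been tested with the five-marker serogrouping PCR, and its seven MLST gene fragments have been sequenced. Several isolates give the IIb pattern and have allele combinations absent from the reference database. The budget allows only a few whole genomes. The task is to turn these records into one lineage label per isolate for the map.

The natural first attempt is to convert each band pattern directly, so that IIb becomes lineage I. To see what this assumes, follow how the pattern is produced.

A IIb profile means that prs and ORF2819 amplified while the other markers did not. Inferring lineage I requires that no other lineage produce this profile. Yet some lineage III strains contain ORF2819 and produce it too. Two ancestries thus give one observation, and no amount of replication can separate them. Direct conversion moves those strains from the lineage III total into the lineage I total.

This would matter little if lineage III were always rare. It can, however, be common in some environments, including fruit packinghouses, so its rarity in sediment cannot be assumed. We need evidence that tracks descent, and the variation accumulated across housekeeping genes supplies it. The procedure follows from how close each isolate is to something known.

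1. Seven alleles matching an ST of known lineage give that lineage directly.
2. Six alleles matching a member of an established clonal complex imply close kinship, so the isolate joins that complex and normally its lineage.
3. Five or fewer matches to every known ST leave no close relative to borrow from. Label such a IIb isolate as unconfirmed, with I or III possible.
4. Recover its deeper ancestry by concatenating and aligning the seven sequences and building a neighbor-joining tree. Include references from all four lineages, since an isolate cannot cluster with a group that is missing.
5. Assign the lineage where clustering is clear. Spend the genome budget where support is weak or loci conflict, and rebuild using core-genome MLST allele differences.
6. Compare with the serogroup. Since the tree reflects descent, it prevails, and the PCR pattern is recorded separately without a serotype.

Nothing here makes a novel ST lineage III by default, and IIb usually does indicate lineage I. Evidence on the frequency of exceptions is slight, but step 6 will show it for this collection.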